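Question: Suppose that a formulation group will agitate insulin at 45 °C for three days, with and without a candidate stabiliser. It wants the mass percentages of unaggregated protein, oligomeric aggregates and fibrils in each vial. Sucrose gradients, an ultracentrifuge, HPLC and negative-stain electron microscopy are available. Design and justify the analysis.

Model answer: Several related forms must be measured, and the obvious tool, a gradient, spreads them along only one axis. Forms that coincide on an axis produce one signal, usually assigned to whichever was anticipated. An antibody against the protein RUFY1, for instance, also detects another protein at the size of its short form, so summing the bands overstates RUFY1.

Here the doubtful signal is the deepest fraction. Dense γ-synuclein oligomers can enter 50% sucrose with fibrils, despite staying soluble when spun in buffer alone. Should insulin behave similarly, a stabiliser that trapped such oligomers would appear to leave fibril formation unchanged, and their accumulation would be missed.

The analysis should therefore use two separations. Spin without sucrose at 100,000g for 30 minutes, having verified that this clears insulin fibrils, and obtain the fibril share by HPLC of supernatant against total. Next, fractionate the supernatant on 10–50% sucrose at 113,000g for 4 hours. Fresh insulin defines the unaggregated zone, and deeper protein counts as oligomer. Confirm the assignments by microscopy, which should show fibrils in the pellet and none in the supernatant's deepest fraction.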